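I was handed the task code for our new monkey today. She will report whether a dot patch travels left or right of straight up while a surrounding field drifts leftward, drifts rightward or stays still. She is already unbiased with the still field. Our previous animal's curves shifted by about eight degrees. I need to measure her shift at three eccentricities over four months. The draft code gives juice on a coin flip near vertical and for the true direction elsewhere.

Four months is ample time to learn from the trials outside that coin-flip window. Her errors there will fall mostly on one side for each surround, so countering the illusion earns juice. Always or never paying inside the window leaves the same incentive. I could end up measuring her training history.

I need rewards to switch at her perceived vertical. I'll interleave the surrounds and fit Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c), with direction x, cumulative normal Φ, lapse rate λ and noise S_c. Fixing the perceptual shift P_c at zero for the still field separates out her shared decision bias D.

Flat priors would make the boundaries lurch, so I'll borrow the previous animal's estimates, allow for daily variation, and refit against eccentricity between sessions. After every condition has appeared, I'll update each trial, paying "right" above P_c's posterior mean and "left" below. D stays out, or I'd be subsidizing a side habit.

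This approach has little validation. I'll try simulated learners first, then check whether her estimates drift toward zero.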